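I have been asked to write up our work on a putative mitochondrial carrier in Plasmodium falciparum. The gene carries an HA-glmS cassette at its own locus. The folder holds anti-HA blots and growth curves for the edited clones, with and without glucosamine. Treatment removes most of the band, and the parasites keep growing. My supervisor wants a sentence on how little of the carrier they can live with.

A quick write-up would call the untreated band the normal amount, although inserting the cassette can itself shift expression. If my clones started threefold high, losing two thirds would merely return them to wild type. I can't predict the shift, and anti-HA can't see the parent's protein.

I need stage-matched parent and edited cultures, each with and without glucosamine, assayed for growth and with an antibody against the carrier itself. After correcting for loading, I'll divide treated edited signal by untreated parental signal. If that is near one, these curves can't answer my supervisor, and we need stronger depletion.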